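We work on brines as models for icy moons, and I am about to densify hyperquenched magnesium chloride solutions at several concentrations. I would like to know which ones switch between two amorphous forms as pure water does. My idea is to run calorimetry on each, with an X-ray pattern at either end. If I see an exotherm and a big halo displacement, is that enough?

Pressure-anneal your brines alongside pure water, and look for the concentration where first heating stops showing the separate, lower glass transition that water keeps. Your proposed signals also occur in hyperquenched 5.8 mol % LiCl, which seems simply to relax. That mimicry isn't established for magnesium chloride, and labs' findings are mixed, so check your own samples, adding diffraction throughout warming. Don't judge by a large 140 K rescan step. Where the lower transition vanishes and the halo slides smoothly, conclude probable relaxation. Where dense and expanded glass transitions differ, conclude polyamorphism.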